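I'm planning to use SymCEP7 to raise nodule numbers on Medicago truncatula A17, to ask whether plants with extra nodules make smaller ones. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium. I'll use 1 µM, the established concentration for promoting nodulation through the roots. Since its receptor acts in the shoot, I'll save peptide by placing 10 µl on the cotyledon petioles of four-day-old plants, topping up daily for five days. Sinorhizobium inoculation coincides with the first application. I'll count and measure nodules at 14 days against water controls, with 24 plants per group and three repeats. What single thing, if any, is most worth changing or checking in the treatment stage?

The experiment requires the treatment to produce extra nodules, since otherwise there is no size trade-off to examine. Shoot application is reasonable because CEP peptides promote nodulation through CRA2 in the shoot. Keeping shoots clear of the agar limits direct root exposure, and daily dosing from inoculation covers early nodule initiation. Nitrogen-free medium already favours nodulation, which may narrow the increase, but 24 plants per group in three repeats should reveal a useful effect.

The less secure step is carrying the concentration over from roots to shoots. A root dose of 1 µM works after uptake barriers, degradation and dilution in the xylem, so the shoot receptor probably encounters only a small fraction of it. Application to the petioles bypasses much of that route. Each 10 µl drop contains 10 pmol, and if an illustrative 1% entered 10 µl of tissue water, the concentration would be 10 nM, already within the range where many peptide receptors respond strongly. The cuticle makes actual entry uncertain, but repeated drops near the target tissue could give far greater exposure than root treatment.

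If the response simply plateaus, the excess only wastes peptide. Peptide responses can, however, decline at high doses through desensitization or feedback. Shoot-applied SymCEP7 is also, from unverified recollection, active at picomolar to nanomolar concentrations. Neither point proves that 1 µM will fail, but its success on roots does not establish it for petioles. Excess signalling might also alter growth and hence nodule size independently of number. Replicating a single dose against water would resolve neither problem.

The main risk is therefore an unsuitable, probably excessive, shoot dose. Before the full experiment, a petiole dilution series should be run, for example 1 pM, 100 pM, 10 nM and 1 µM against water, and the lowest concentration that clearly raises nodule number adopted.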